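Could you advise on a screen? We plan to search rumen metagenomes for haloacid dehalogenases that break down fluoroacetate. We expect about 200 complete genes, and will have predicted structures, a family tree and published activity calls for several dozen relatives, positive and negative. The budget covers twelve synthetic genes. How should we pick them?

You will be rejecting most candidates unseen, so everything depends on what stands in for activity. Any single convenient trait can sort a few known proteins convincingly, then fail on new ones because function draws on residues elsewhere. Your structures invite sorting by pocket size, and your tree by clade, and either could leave the enzymes you want among the 188 rejects.

In this family, neither simulated halide-pocket compactness nor phylogeny separates out the defluorinators. Part of the specificity lies outside the active site, notably at the C-terminus. Align the complete proteins with the assayed relatives and train a random forest on those activity calls. It has only light validation, and rumen sequences may be distant from the training set, so test it on withheld clusters against a nearest-homolog prediction. If it holds up, order about nine diverse high scorers and three lower ones. If both predict poorly, spread all twelve across clusters and retrain on your results.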